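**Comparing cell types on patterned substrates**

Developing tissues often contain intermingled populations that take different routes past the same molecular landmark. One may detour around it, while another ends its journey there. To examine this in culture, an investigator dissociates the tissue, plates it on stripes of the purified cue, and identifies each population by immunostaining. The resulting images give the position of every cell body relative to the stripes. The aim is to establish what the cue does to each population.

Most investigators begin with the usual repulsion dose and accept avoidance by one population as proof that it suffices for all. However, stopping cells can require more protein, leaving a responsive population evenly scattered. Before declaring it indifferent, run a coating at least fivefold stronger alongside the usual one, with matched controls, and score each population separately. For EphB1-Fc, compare 10 µg/mL plus 30 µg/mL clustering antibody against 50 µg/mL plus 80 µg/mL. Thresholds are poorly established, so choose the dose that resolves both responses on your surface while controls show no preference.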